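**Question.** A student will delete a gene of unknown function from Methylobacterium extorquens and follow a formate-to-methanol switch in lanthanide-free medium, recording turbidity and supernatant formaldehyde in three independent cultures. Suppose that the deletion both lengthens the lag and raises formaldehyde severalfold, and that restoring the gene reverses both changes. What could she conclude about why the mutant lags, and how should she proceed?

**Model answer.** Complementation ties both traits to the gene. Explaining the lag, however, would require her to infer an intracellular state from an extracellular measurement. Outward flow depends on the concentration driving it and on the ease of passage, so an increase does not reveal which of them changed.

The gene might help to consume formaldehyde, in which case its loss could flood the cells. It might instead help to keep metabolites in, in which case its loss could drain them of carbon. Both accounts predict lag, formaldehyde in the medium, and rescue by the restored gene. Declaring toxic buildup could therefore give the gene a false role in detoxification.

She can conclude only that the mutant releases more. In this bacterium, greatly increased release is compatible with normal internal formaldehyde and normal viability, even when it accompanies a lag.

She should repeat the switch with all three strains at an OD600 near 0.2, sampling every two to three hours for colony counts and 5 mL pellets. Each pellet should be freed of medium, bead-beaten in a known volume, and assayed with Purpald. The amount found, divided by the combined volume of the harvested cells, gives the internal concentration. A level above wild type's as counts decline would support toxicity, though only by correlation. An unchanged level and stable counts would favour carbon loss, particularly if formate also collects outside.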